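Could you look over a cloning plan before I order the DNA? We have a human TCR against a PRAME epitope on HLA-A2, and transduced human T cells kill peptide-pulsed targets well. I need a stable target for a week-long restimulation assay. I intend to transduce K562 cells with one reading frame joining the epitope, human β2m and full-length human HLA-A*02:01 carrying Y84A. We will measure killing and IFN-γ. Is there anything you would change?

Order it as designed. Y84A opens the end of the groove to accommodate the peptide linker, and it is an established choice for this kind of single-chain trimer.

I would hesitate if you were joining HLA-A2 α1 and α2 to mouse H-2Kb α3 and adding mouse β2m. With either Y84A or a disulfide trap, that hybrid can leave a good TCR entirely unresponsive, so it is better started with human β2m, native Y84 and H74L. Your heavy chain and β2m are both wholly human, which removes that reason to redesign.

1. Make a second construct that differs only in carrying an irrelevant HLA-A2 epitope.
2. Stain for HLA-A2 and sort both lines to similar expression. Staining for β2m is less informative because K562 cells make their own.
3. Pilot killing and IFN-γ release against both lines, with your pulsed targets as the positive control.
4. Begin restimulation once the response proves specific.

The tethered peptide bypasses processing, so any claim about naturally presented PRAME will need cells expressing the protein itself.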